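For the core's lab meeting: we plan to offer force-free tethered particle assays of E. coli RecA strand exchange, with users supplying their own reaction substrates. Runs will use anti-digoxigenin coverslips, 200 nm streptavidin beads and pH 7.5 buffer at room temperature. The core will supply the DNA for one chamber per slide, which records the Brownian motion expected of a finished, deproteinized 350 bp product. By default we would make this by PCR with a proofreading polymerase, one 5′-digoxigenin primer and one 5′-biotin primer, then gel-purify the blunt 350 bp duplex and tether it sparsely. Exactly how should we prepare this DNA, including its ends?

Your reference needs to match the mechanics of the finished product, since bead motion depends mainly on tether length, stiffness, bead size and attachment. At 350 bp the contour length is about 120 nm, a little over two persistence lengths. That is short beside a 200 nm bead, but within the working range of tethered particle measurements, and the users' products will have the same geometry.

RecA extends and stiffens DNA, which would matter if this chamber represented a reaction intermediate. You have specified a deproteinized product, however, and that is ordinary B-form duplex, whether RecA or a polymerase made it. Likewise, single-stranded regions and particular end structures can matter for loading RecA and completing exchange, but this DNA never has to react. Those requirements belong to the users' substrates.

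Some exchange products may retain a nick, whereas your PCR product will not. A nick generally stays stacked and has little effect on motion at this scale, and single-point attachments already allow swivelling. A product with a long single-stranded tail or gap would differ, but that would be a different construct from the 350 bp duplex you are offering as a reference.

The ends also suit the job. One 5′ label on each strand places digoxigenin and biotin at opposite ends, and their linkers make them accessible without overhangs. Gel purification removes labelled primers that would compete for binding sites, while sparse tethering limits beads held by two molecules.

I see no appreciable risk that the default gives a misleading reference, so go ahead as planned. Amplify with the proofreading polymerase and the two 5′-labelled primers, gel-purify the 350 bp band, leave the ends blunt and tether it sparsely, using the same beads and buffer as the reaction chambers.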